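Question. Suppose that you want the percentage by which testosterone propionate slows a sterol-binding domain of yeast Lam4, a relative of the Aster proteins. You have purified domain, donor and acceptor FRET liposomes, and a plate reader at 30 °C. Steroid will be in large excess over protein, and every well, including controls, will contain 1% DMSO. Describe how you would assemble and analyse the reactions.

Model answer. Solvent effects are the obvious concern, but DMSO is equal throughout, so the vehicle control accounts for them.

More important is that the inhibitor has two possible homes, protein and bilayer. When a compound is offered one home first, its effect can change during measurement as it spreads into the other.

Aster domains loaded with steroid in buffer show a dose-dependent lag and then fast transfer, probably because the steroid leaves for the membranes. If Lam4 does likewise, initial slopes will exaggerate sustained inhibition. For this protein that is only a suspicion, so both orders need testing.

For the measurement, give steroid two minutes with the liposomes and add protein last. Alongside, preincubate protein and steroid at twenty times final concentration, then add 5 µL to 95 µL of liposomes. Follow several matched doses for at least ten minutes. With Asters, adding protein last nearly abolishes the lag, and inhibition is partial either way. A lag confined to premixed Lam4 would point to similar behaviour. Calculate percentages only from lag-free traces, after subtracting protein-free slopes.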